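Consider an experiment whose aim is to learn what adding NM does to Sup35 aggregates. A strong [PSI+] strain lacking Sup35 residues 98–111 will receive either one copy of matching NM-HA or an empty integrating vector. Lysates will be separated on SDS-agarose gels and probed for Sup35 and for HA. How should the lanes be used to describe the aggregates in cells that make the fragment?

A lane displays the size distribution of polymers formed under that culture's conditions. Let A be the smear position with empty vector, and let B be its position with NM-HA. Because the allele and prion variant are the same, B − A measures the effect of expressing the fragment.

An error arises when B is used as a substitute for A. In strong [PSI+] 74-D694 cells, matching NM-HA conceals this deletion's slight aggregate enlargement relative to wild type, so tagged strains cannot establish the mutant's unperturbed size.

Here no such substitution is made. The fragment is the treatment, and B − A is the quantity requested. The ordinary treatment-versus-control comparison follows directly.

Grow independent cultures of both strains, load equal total protein, and run the unboiled lysates on one gel. Compare smear positions with a Sup35 antibody, and use anti-HA to confirm that the fragment enters polymers. A shift would show an effect without identifying its mechanism. Keep NM-HA, and report the result as a property of aggregates in fragment-expressing cells.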